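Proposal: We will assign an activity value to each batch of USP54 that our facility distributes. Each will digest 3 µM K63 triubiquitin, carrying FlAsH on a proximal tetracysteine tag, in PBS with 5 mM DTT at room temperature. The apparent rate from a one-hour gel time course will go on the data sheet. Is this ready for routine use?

Review: The value is meant to describe the enzyme, yet it will be measured with a detection reagent in the tube. Such reagents can change the reactions they report, and because the bias repeats in every run, consistent results won't expose it. FlAsH does impair USP54, possibly by binding its thiols. Your sheets would understate activity, and customers with ordinary chains would use too much enzyme.

Please replace the substrate before starting. Build chains whose proximal ubiquitin has a single C-terminal cysteine, and label with 1.1 equivalents of TAMRA–maleimide for an hour. Quench with 5 mM DTT, then remove dye by dialysis and size exclusion. Digest labeled and unlabeled chains side by side and compare them by Coomassie. They should disappear at the same pace before you finalize the enzyme concentration for batch testing.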